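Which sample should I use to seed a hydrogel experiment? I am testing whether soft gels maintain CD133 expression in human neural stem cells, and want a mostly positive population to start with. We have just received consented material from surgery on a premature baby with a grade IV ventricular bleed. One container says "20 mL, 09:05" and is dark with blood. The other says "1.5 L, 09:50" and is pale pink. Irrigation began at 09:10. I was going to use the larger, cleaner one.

Your dark sample was collected five minutes before irrigation began, which makes it undiluted cerebrospinal fluid and the one to use. Expect its cultures to be around three fifths CD133-positive at passage 3. The pale fluid is lavage, which tends to give about a quarter even after expansion in stem cell medium. Adding it would probably lower your starting purity.

The blood will not stop the culture establishing. Centrifuge those 20 mL now, on their own, at 370 × g for 10 minutes. Resuspend in DMEM/F12 plus N2, B27, nonessential amino acids, antibiotics, 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Start on Matrigel, change the medium at 24–48 hours, and split to 12,000 cells/cm² thereafter.

Measure CD133 at passage 3 before moving onto your gels, and enrich magnetically if necessary. My figures are rough, since the evidence is limited and babies differ greatly. A separate flask from the pale container, assayed at the same passage, will show whether the difference holds for yours.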